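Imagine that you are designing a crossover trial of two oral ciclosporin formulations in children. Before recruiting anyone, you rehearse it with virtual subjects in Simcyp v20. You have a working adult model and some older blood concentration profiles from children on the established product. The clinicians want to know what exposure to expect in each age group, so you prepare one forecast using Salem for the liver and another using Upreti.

How many things differ between those forecasts? You changed one selection, but two organs moved. Salem arrives with intestinal CYP3A4 that climbs towards adult levels. Upreti arrives with an intestine that has no ontogeny at all. For an infusion, you would hardly care. For a swallowed drug heavily metabolised in the gut wall, missing enzyme means overstated exposure in both periods of your crossover.

So draw a grid with two rows for the livers and three columns for the intestines: maturing, flat and Upreti. Enter the gut parameters yourself in every cell, borrowing Upreti's liver values for the last column, and freeze CYP3A5 ontogeny. Reading down a column now isolates the liver, and reading across isolates the gut.

Next, simulate those older profiles and divide predicted by observed AUC, peak and trough. Carry forward the cell whose ratios sit closest to one at every age. If different columns favour different rows, admit that your data cannot settle liver maturation.

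Giving both organs the Upreti curve can greatly reduce overprediction in younger children. However, that idea rests on little evidence, from another drug, and not every lab agrees. Try it against your own data before trusting it.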